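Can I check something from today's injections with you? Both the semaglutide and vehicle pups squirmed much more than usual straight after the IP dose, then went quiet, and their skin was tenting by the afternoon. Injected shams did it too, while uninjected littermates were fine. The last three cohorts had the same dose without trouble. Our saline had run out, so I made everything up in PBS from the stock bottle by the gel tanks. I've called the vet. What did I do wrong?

My best bet is that the bottle was 10x PBS. That is roughly 3,000 mOsm/L, so it would sting immediately and draw water into the abdomen, causing lethargy and tenting. Affected vehicle pups and shams point to the diluent.

1. Tell the vet now that this may be a hypertonic salt load, and give them the injection time, volume and pup weights. At 10 µL/g, 10x PBS delivers about 15 mmol/kg of sodium, plus phosphate that can lower calcium. Let them choose the fluids and rate.
2. Stop dosing and keep the pups warm, with the dam if she is nursing them. Weigh them and watch closely for twitching, seizures, laboured breathing or failure to feed. Agree humane endpoints and overnight checks with the vet.
3. Keep the bottle and dosing solutions. Read the label, ask whoever made it, and measure osmolality or conductivity. Normal PBS is about 290 mOsm/kg and 15 to 17 mS/cm, so if a tenfold dilution reads about that, you have your answer.
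4. If it really is 1x, check the pH and whether it contains azide or detergent, or is actually running buffer. Persistent foam after shaking suggests SDS or Tween. Tell the vet immediately about any additive, especially azide. Bacterial or endotoxin contamination is also possible, although it fits the instant pain less well.

For the next cohort, remake everything in unopened sterile 0.9% saline, including any semaglutide stock that touched this PBS. Sterile, endotoxin-tested 1x PBS from tissue culture is a reasonable substitute if your protocol allows it. A reserved box of single-use saline ampoules will save you getting caught short again.

Record this as an adverse event and report it through your welfare process. I'd exclude all of today's injected pups from the efficacy analysis even if they recover, because high sodium and dehydration can alter brain injury themselves.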